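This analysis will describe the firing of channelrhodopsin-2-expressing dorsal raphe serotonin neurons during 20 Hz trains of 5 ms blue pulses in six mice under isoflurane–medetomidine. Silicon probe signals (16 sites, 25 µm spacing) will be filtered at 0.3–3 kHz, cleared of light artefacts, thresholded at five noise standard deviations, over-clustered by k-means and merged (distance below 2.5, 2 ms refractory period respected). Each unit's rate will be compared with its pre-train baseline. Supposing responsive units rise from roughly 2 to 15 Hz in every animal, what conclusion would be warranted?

Because light can generate transients on a silicon probe, I would first ask whether leftover artefacts could be counted as spikes. They would have to add about 13 events per second to a unit after surviving artefact removal and clustering with its spontaneous waveform. Such transients are usually fixed to the pulse edges and appear across many sites, whereas spikes are local and follow after a few milliseconds. With your closely spaced sites, that is an unlikely source of the whole increase.

Synchronous firing is another consideration, since neighbouring cells driven by the same pulse can produce overlapping waveforms that are lost or misassigned. This mostly undercounts evoked spikes. Merging several cells could inflate a unit's rate, but it would raise the baseline too, and your waveform and refractory criteria limit it. These errors could shift the exact rate, but are unlikely to create a sevenfold rise in all six mice.

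Finally, some responsive units might be excited indirectly, for example through glutamate released by serotonin neurons. They would need to make up much of your sample to change the interpretation. A baseline near 2 Hz fits serotonin neurons, and a sustained rate approaching the pulse frequency is most simply explained by direct channelrhodopsin drive. Short, consistent latencies in the same recordings would support that identity for individual units.

You could conclude that the trains reliably and strongly increase firing in light-responsive, putatively serotonergic dorsal raphe neurons under this anaesthetic regimen. The rise is about 13 Hz, or roughly 7.5-fold, and corresponds to about 0.75 recorded spikes per pulse. That demonstrates effective activation, although it doesn't establish one-for-one following, the fraction of all serotonin neurons recruited or the amount of serotonin released.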